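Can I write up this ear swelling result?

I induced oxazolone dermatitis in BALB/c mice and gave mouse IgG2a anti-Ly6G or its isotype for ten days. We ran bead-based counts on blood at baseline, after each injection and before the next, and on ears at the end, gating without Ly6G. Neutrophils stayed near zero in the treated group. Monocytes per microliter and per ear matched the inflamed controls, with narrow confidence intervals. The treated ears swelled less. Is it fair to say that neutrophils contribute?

**Best answer:** Yes. The time to hesitate is when murinized anti-Ly6G clears neutrophils but also drives monocytes up, because the extra cells could change the swelling themselves. You would then need to repeat the work with a regimen shown to leave them alone.

Your absolute monocyte counts matched the controls in both blood and ear, and the intervals were tight enough to make that meaningful. This concern therefore calls for no second regimen. Compare swelling between groups as usual, report that it supports a neutrophil contribution, and show the counts for both populations.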